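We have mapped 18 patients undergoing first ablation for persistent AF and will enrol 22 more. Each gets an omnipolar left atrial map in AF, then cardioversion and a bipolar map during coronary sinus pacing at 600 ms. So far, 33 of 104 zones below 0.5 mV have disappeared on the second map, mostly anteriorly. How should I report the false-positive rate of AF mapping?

You cannot call those 33 zones false yet, because your reference changed rate as well as rhythm. Some tissue gives normal voltage when driven slowly but loses it near AF rates. Expect most of the missing zones, perhaps nine in ten, to return with fast pacing.

In the remaining patients, map at 600 ms and then 250 ms before ablating, with the same catheter, settings and pacing site, and similar density. Accept only 1:1 capture and pause if pressure drops. Analyse anyone who needs a slower rate separately.

Pair points within 3 mm and keep your 0.5 mV cutoff. An AF zone is fixed if low at 600 ms, functional if low only on the faster paced map, and unconfirmed if normal on both. Report each class, plus (fixed + functional) / all AF zones assessed at both rates.

For your first 18 patients, report 71 fixed and 33 indeterminate zones. Evidence for the expected return rate is limited, so measure it in your new patients. Reappearance alone does not justify ablation.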